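Dear colleague,

Components left together can go on reacting long after we consider a preparation finished. Single ribosomes purified from certain bacteria can turn up as pairs after dialysis, probably because those bearing a linking protein catch vacant neighbours. Treat that fraction as background and you would discount real pairs.

Likewise, mouse blood waiting on ice can become poor in arginine and rich in ornithine, probably because arginase converts one into the other. The chemistry differs, but each sample ends up overstating a later form at the expense of the original.

That brings me to your project.

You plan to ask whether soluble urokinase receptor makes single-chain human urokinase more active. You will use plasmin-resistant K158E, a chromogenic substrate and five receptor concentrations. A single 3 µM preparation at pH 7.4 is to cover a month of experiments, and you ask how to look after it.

Your molecules will keep each other company for weeks, so they too have a chance to react. Their later form is two-chain enzyme. Even a little could dominate your rates, and you would be describing the receptor's effect on that enzyme while believing you were studying the precursor.

Please don't rely on the mutation. K158E can still be severed after residue 158, apparently by urokinase itself, even at 4 °C. As soon as purification and dialysis are done, store it in phosphate-buffered saline with 10 mM benzamidine. On each assay day, pass one aliquot through size exclusion into inhibitor-free buffer, use it immediately, and discard the remainder. I can't promise a month's protection, so record the receptor-free rate when the protein is fresh, and start a new preparation if it rises beyond replicate error.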